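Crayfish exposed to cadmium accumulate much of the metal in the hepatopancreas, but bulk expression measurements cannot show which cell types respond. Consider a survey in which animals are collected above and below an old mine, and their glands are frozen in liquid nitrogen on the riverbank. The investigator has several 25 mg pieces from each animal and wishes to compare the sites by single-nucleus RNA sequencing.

Most workers would begin by mincing for five to ten minutes in salt-Tris buffer containing 0.03% Tween-20. In frozen shrimp hepatopancreas, however, thawing in buffer is enough to liberate nuclei, which detergent can then destroy. Crayfish may behave similarly, but the evidence is qualitative and comes from shrimp. The pilot should therefore include this detergent-free condition.

Thaw a spare piece directly in 1 mL of ice-cold 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Mince for one minute and pipette for another, changing from a P1000 to a P200 halfway. Without incubating, clear the debris through 40 µm and then 20 µm mesh, and rinse with 1 mL of buffer. Add 3 mL of the same salts containing 40 U/mL RNase inhibitor, pellet the nuclei (500 g, five minutes, 4°C), and take them up in 500 µL of that wash.

Inspect a stained aliquot. Blebbing calls for gentler treatment. A low count may mean that nuclei were destroyed, so only nuclei visibly trapped in cells or fragments justify stronger disruption.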